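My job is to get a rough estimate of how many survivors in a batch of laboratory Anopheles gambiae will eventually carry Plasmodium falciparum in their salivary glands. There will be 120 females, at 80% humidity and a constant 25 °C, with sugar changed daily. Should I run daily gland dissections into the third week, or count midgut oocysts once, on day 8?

The quicker option scores the process before it ends, so it would miss any late breakdown and come out high. I remember that Arabidopsis chromosomes can seem repaired in the first meiotic division, only to fragment in the second. For that sort of error here, many established infections would have to fail. Above 28 °C they do, and at 30 °C only about 14% of oocyst-positive mosquitoes ever become gland-positive.

My incubator, though, holds 25 °C. For this very mosquito and parasite at moderate temperatures, conversion is known to be close to 100%, so the early count tracks the outcome that I want. A fortnight of extra dissections would add little. I'll count oocysts on day 8 and report their prevalence, with a binomial interval, as my estimate.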